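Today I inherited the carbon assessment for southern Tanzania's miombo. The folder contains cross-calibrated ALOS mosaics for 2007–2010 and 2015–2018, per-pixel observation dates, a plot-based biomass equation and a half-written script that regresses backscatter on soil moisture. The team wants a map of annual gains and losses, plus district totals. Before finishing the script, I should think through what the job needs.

Each mosaic is stitched from passes on different days, then adjusted by the provider. That probably loosens the link between stripes and moisture, so I can't rely on the script.

I'll calculate yearly percentage change for all sixteen cross-period pairs and split it by path combination inside broad, overlapping windows. I'll compare quartiles and the proportion of woodland above the pooled median, flagging anything outside percentiles 10–90. Wherever most windows agree, that pair goes. Each year's surviving pair count becomes its weight in my composites. A uniformly wetter period would still fool me.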